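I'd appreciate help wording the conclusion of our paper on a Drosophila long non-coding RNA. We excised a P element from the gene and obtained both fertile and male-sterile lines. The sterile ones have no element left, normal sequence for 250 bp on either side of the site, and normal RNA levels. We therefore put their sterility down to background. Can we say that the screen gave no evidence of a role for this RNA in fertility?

You can't say that yet, because the sterile lines may be your alleles. Excisions can carry tiny indels 1 to 2 kb from a clean site, at an unknown frequency, and RNA levels can stay normal. Sequence overlapping amplicons from homozygotes across the whole gene and promoter, including at least 2 kb on each side. Compare them with the parental insertion chromosome, and confirm any new change by independent PCR. Then test fertility over a spanning deficiency. Fertile males would support your background explanation, whereas sterile males would implicate the locus and call for rescue.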